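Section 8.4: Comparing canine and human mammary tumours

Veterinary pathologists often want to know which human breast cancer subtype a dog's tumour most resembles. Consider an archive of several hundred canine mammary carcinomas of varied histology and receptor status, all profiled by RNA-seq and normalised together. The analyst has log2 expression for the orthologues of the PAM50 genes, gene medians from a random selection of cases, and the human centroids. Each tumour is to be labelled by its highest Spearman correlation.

Median centring should supply only preliminary labels, because tumours nearly tied between centroids change class with the selection, even a large one. Next, using the entire archive, compute each gene's mean within each preliminary subtype. Average these means with equal weights, omitting Normal-like if scarce, subtract that average from the original log2 values, and reclassify. In human RNA-seq, expect disagreement between runs to shrink from roughly 5% to 1%. The benefit in dogs is unestablished, so confirm that all major subtypes appear and compare calls across about ten random starts.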